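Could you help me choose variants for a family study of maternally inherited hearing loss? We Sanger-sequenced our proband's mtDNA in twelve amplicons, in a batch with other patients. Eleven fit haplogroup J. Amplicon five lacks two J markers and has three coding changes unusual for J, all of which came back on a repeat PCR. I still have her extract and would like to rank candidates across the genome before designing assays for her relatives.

Establish that the whole sequence is hers before ranking anything. Your repeat supports amplicon five, but the other eleven could be another patient's, hiding her real candidates.

Using her extract, never stored products, sequence amplicon five through both overlaps, plus at least one amplicon carrying J markers. If those markers disappear while five stays unchanged, redo her entire genome. If five becomes J and the rest holds, replace it completely. If two lineages remain, investigate contamination or nuclear copies. Once fresh results agree on one lineage, rank variants against that background.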